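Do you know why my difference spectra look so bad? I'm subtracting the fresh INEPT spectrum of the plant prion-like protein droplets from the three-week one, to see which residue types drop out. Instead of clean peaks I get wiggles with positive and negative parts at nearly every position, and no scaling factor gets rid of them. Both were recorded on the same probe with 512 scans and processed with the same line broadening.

Your spectra are most likely slightly offset in frequency, because the field drifted over three weeks. With sharp INEPT lines, a few hertz gives derivative-shaped residuals that no scaling removes. Overlay some isolated peaks and check these in order:

1. If every wiggle has its positive lobe on the same side, suspect an offset. Zero-fill both spectra at least fourfold and align on internal DSS or a sharp, pH-insensitive peak, then shift in 0.5 Hz steps to minimise the residual.

2. If the maxima coincide but the peak feet are lopsided, the phases differ. Rephase each separately and correct the baselines.

3. If residuals are symmetric, with a centre opposite in sign to both wings, the linewidths differ through ageing or shimming. Aged droplets can give sharper, stronger lines despite accumulating solid, probably because the remaining liquid protein tumbles faster. Not all do, so measure your widths, using DSS to check shimming. Add broadening to the sharper spectrum until they match.

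4. If peaks move by different amounts, suspect temperature, pH or real structural change. Global alignment won't fix that.

Scale by scans and sample amount, ideally corrected with a standard, because scaling for the best cancellation hides overall loss or gain.

If wiggles remain, integrate the same window around each resolved residue-type signal and compare aged-to-fresh ratios. This tolerates small shifts and width changes, needs no new data, and is what I'd report anyway. Faster motion also improves INEPT transfer and can mask losses, so confirm with CP which residue types have become rigid.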